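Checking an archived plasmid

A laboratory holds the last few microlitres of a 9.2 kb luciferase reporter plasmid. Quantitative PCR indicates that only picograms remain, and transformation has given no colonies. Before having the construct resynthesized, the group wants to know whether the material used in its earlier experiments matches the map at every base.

Amplify the plasmid with PrimeSTAR GXL and two primers that face each other, with non-overlapping sites in unique sequence and 5′ ends about 130 bp apart. One might expect the short amplicon to swamp the reaction. With this enzyme, however, the pair also yields the entire circle plus 130 bp, only slightly less efficiently than outward-facing primers. This long product contains an internal copy of each primer site, whereas a back-to-back outward pair would overwrite about 50 bases with oligo sequence.

Combine template, GXL buffer, 0.25 U enzyme, 200 µM dNTPs and 0.25 µM of each primer in 10 µL. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Purify the 9.3 kb band from 0.7% agarose, sequence it and assemble de novo. Trim the terminal primers, merge the duplicated ends and call each primer site from reads extending past that primer's 5′ end. Recovery of variants there follows from the geometry but has not been tested directly, so confirm mixed calls with a separate flanking PCR.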